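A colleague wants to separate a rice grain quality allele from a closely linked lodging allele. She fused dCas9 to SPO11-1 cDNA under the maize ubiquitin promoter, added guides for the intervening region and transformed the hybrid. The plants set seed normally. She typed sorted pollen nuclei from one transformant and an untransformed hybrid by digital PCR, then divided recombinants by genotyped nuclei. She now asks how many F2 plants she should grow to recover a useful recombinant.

Her rates cannot yet set a population size. They include false recombinants, so she would sow too few plants, and her construct may be inactive. In rice, the cDNA fusion can fail to supply SPO11-1 function where the genomic version works under the same promoter. Normal seed set is no reassurance, because her hybrid has its own SPO11-1. I recommend the following.

1. Rebuild the fusion with the introns retained. Transform callus from seeds of a spo11-1 heterozygote, identify homozygous mutant regenerants and require restored fertility relative to dCas9-only controls. Confirm intact fusion in anthers, since released SPO11-1 could also rescue.

2. Screen many hybrid events for full-length protein, each guide and target binding by ChIP-qPCR. Few will pass everything.

3. Type the chosen hybrid, the wild-type hybrid and mixed pollen from both parents together. Every recombinant in the mixture is false, and a few per thousand can rival the real signal. Drop probes that separate alleles poorly, load 1,000–2,000 nuclei per 26,000-partition well and expect about a fifth to be genotyped.

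4. Call the three rates per genotyped nucleus T, C and B, respectively. Report T/C and (T − B)/(C − B), propagating uncertainty from all three counts.

5. Retest progeny still heterozygous across the region, including siblings with the fusion but no guides. Verify the baseline in F2 plants, counting two meioses each.

She can then size the population from r = T − B. Only half of recombinant gametes carry the desired combination, so a 95% chance of recovering one takes about 3/r plants, assuming similar male and female rates. If half her raw calls were false, she needs twice the planting they implied.

Evidence for stimulation is thin and differs between laboratories. Until her progeny confirm a gain, she should budget with r = C − B.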